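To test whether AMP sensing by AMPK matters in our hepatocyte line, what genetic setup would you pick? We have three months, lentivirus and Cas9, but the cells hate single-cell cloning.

I would make a pooled PRKAG1 knockout and rescue it with either wild-type AMPK gamma1 or the AMP-insensitive R299G variant, equivalent to gamma2 R531G. Check numbering for your species and isoform, and knock out PRKAG2 too if it is expressed, as is plausible in human liver lines.

Introduce guide-resistant rescue constructs first, using a modest promoter and an MOI around 0.3, with an empty-vector arm. Then deliver Cas9 and guides under a second selection marker. Use two independent guide sets and aim for at least 85% disruption by amplicon sequencing. Allow a month for constructs, a month for pools and validation, and a month for experiments.

Measure phospho-ACC, AMPK Thr172 phosphorylation and your phenotype across a mild phenformin titration, confirming comparable nucleotide changes. A direct activator such as MK-8722 should still work in the mutant, showing that the complex is functional. Compare baselines carefully, because these variants can raise basal activity and also impair ADP sensing.

Rescue by wild type but not the mutant supports a requirement for nucleotide sensing. Freeze pools early and recheck editing, since unedited cells can take over. If knockout is inefficient or cutting is toxic, use CRISPRi with the same rescues.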